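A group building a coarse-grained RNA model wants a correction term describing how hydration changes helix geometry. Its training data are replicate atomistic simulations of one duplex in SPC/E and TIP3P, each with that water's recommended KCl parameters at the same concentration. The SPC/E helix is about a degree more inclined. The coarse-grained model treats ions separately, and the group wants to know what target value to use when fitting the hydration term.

Write inclination as I(w,p), for water w and ion set p, with A denoting SPC/E and B denoting TIP3P. The observed gap is D = I(A,A) − I(B,B). Both arguments change, so fitting D would build ion effects into the hydration term. Those probably dominate, because set A puts more K⁺ against the major groove and phosphates at equal concentration.

Separating them requires simulating I(A,B) and I(B,A) as diagnostic controls, with matched boxes and ion numbers. Omit two pairs at each end when averaging. Changing only the ions gives two differences:

d₁ = I(A,A) − I(A,B)

d₂ = I(B,A) − I(B,B)

The average ion effect is therefore P = (d₁ + d₂)/2, and the fitting target is W = D − P.

Count K⁺ within the first minimum of the ion–RNA distance distribution, near 3.5 Å, to check that binding also follows the ion set. If d₁ and d₂ differ beyond replicate noise, water and ions interact, and one independent hydration term is inadequate. Expect W to be half of D or less, but measure it, since that expectation rests on little evidence.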